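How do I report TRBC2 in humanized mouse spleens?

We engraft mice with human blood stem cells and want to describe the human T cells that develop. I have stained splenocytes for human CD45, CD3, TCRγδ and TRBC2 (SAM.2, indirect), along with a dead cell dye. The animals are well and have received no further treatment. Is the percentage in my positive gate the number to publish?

People usually report that gate, but SAM.2 can miss cells that other clones detect, and renormalizing to single positives won't recover them. Add anti-TRBC1 and count TRBC2+ cells among all live human αβ T cells. Results vary by lab and may not transfer to mice, so first confirm two distinct clusters with few double negatives in healthy human blood, then in your spleens.

Use 100 − %TRBC1+ only as a backup for healthy, unactivated cells with two clean peaks. Patient-derived grafts need validated dual staining, because chain-negative tumors and false TRBC1-dim subsets defeat subtraction.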